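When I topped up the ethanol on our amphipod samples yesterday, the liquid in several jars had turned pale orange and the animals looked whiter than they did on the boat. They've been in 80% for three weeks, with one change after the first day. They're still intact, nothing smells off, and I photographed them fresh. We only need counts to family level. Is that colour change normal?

Yes, that's normal. Ethanol dissolves the carotenoid pigments in amphipods, so the liquid turns yellow or orange and the animals fade. Intact specimens with no bad smell after three weeks are preserving well.

Your counts won't suffer, because family keys rely on structures such as the antennae, gnathopods, coxal plates, uropods and telson. Eyes can fade too, so look closely or check your photographs before scoring them as absent.

You've already made the important early change, so just keep the jars tightly closed, cool and dark, with about three volumes of 80% ethanol to one of animals. The tint alone doesn't call for replacing it. When sorting, keep them submerged and use a black background, which makes pale animals much easier to see.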